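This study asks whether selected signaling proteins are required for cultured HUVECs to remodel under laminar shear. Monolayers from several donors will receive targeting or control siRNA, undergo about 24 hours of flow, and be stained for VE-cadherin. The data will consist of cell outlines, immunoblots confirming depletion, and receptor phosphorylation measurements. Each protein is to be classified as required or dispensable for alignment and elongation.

**Design.** Every knockdown will be crossed with M199 and EBM-2, matched for donor, 2% serum and 15 dyn/cm², with media introduced four hours before shear. A single medium could misclassify a protein. VEGFR2 depletion impairs both outcomes in supplemented or unsupplemented M199, yet impairs neither in EBM-2 with 2% serum.

**Outcomes.** The channel will be the unit of analysis. Ellipses fitted to over 500 cells across at least five fields will yield mean major-to-minor axis ratio and separate parallel and perpendicular fractions.

**Model.** We will fit outcome ~ donor + medium × knockdown, reporting the interaction and each medium's knockdown effect with confidence intervals. Pilot estimates will determine replication.

**Controls.** Tie-2 depletion should suppress both outcomes in both media. VEGFR2 depletion will check the medium dependence locally, since existing evidence is sparse.

**Interpretation.** A protein will be called dispensable only if the intervals exclude a meaningful defect in both media. Phosphorylation will not count as evidence of requirement, because shear phosphorylates VEGFR2 even in EBM-2. Conclusions will cover only the conditions tested.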